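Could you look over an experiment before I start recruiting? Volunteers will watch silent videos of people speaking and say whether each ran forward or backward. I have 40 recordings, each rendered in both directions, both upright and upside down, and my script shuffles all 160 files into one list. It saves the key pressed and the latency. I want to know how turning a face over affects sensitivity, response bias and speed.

Change the shuffle first. An upright face looks normal and an inverted one looks odd, so in a mixed list people may let orientation answer the question about direction. Switching may also slow inverted trials disproportionately. Your script could therefore create bias and speed differences by itself.

1. Run 80 upright trials and 80 inverted trials as separate blocks, with a break between them. Start half your volunteers on each.
2. Shuffle 40 forward and 40 backward files within each block, and accept answers only after playback ends.
3. Note which recordings contain blinks, which make direction easier to see.
4. For each person and orientation, take H and F as the proportions of forward and backward files called "forward". With z the inverse cumulative normal, d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2.
5. Compare d′, c and log latency across orientations, checking for dependence on block order.

Expect the upright sensitivity advantage to remain while the other differences shrink or vanish. The evidence is limited and the explanations are unproven, so small differences could survive.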